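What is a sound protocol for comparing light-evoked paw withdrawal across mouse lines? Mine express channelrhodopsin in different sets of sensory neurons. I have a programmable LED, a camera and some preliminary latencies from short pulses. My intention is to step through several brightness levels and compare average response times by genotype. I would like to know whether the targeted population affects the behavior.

Test every mouse with a slow ramp as well as pulses, and compare trial-to-trial variability alongside typical latency. Brightness steps all share an abrupt onset, which makes afferents fire in synchrony. Lines that resemble each other under those conditions can differ sharply under gradual light, with one responding punctually and the other unpredictably.

To set up, secure the LED and hold the illuminated area constant. Determine individual 50% thresholds using twenty-five 100 ms pulses, divided equally among five intensities. Begin low, as a 5 mm spot can work below 0.5 mW/mm². Add three pulses apiece at several levels above threshold.

Next, make the light rise linearly from zero to a maximum over 15 s. Pilot that maximum so that your fastest line withdraws roughly 1–2 s in, and apply it to all genotypes. Deliver seven or more ramps per animal, counterbalancing the waveforms and allowing at least two minutes between stimuli. Those timings are practical suggestions. Capture each ramp in full, switching off at withdrawal.

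For analysis, display cumulative latencies by waveform with each mouse distinguishable. Reduce each animal's ramps to a median and a coefficient of variation, which is SD divided by mean. Your sample size is the number of mice. Censor nonresponses at 15 s and state how often they occur, because deleting them erases the slow tail. Separate pulse responses at the histogram's dip, usually near 75 ms, and report the fraction and latency on either side.

Finally, use video to confirm that slow responders remained in the beam, particularly on mesh. Check whether responses drift with trial number, and rule out heat using full ramps in opsin-negative controls. Score licking and guarding during rests, as late withdrawal can accompany more licking.

The evidence base is narrow, and desensitization of the opsin complicates long stimuli. Running both waveforms will show whether your particular lines separate.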